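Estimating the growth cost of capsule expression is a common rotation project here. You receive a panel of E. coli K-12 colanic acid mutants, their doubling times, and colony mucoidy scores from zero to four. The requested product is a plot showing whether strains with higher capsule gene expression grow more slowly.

A quick plot against mucoidy could flatten or reverse the real trend. Scores can mostly track shed polymer, placing a strong expresser with attached capsule at the wrong end of the axis.

1. Regrow the panel under matching conditions and sample both exponential and stationary cultures, because expression order can shift.
2. Test 1 ml at 3,300 × g for 10 minutes. If the liquid remains turbid, prepare all RNA straight from culture, because decanting would lose encapsulated cells.
3. Quantify *wza* and *rprA* by RT-qPCR, correcting to 16S rRNA and then the parent. Plot doubling time against the *wza* value, because this measures expression itself.
4. Compare purified polymer from whole culture and from clear, unfiltered supernatant (15,000 × g, 30 minutes) by fucose assay. The supernatant's share shows whether shedding could explain discordant scores.
5. Never simply invert the scores, because the evidence is slim and supports no reverse rule. Without transcript data, report that the cost of expression cannot yet be estimated.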